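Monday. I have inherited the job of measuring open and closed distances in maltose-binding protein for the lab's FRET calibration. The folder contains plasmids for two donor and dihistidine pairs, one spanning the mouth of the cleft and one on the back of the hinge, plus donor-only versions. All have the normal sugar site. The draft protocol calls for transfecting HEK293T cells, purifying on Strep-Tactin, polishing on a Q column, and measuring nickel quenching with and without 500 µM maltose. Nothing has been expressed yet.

What tells me that the sample without maltose will be open? Only the purification, and I cannot rely on that. MBP grown in these cells can stay closed through washes and ion exchange, apparently because a host molecule remains inside. Knowing that maltose comes off quickly does not help me with a different occupant.

So cloning comes first. I will introduce W340A into all the plasmids to weaken the site. That also makes the drafted sugar concentration too low. With a Kd near 280 µM, [L]/(Kd + [L]) is just 64% at 500 µM. I will use 10 mM, giving 97%, and verify saturation by titration.

For each state I need fluorescence with and without nickel, normalized to the donor-only protein. I will write "open" in the table only when maltose drives the two pairs in opposite directions by about the predicted amounts.

The bound-ligand explanation is an inference from little evidence. I will carry one unmutated pair along to see whether it really stays closed here.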